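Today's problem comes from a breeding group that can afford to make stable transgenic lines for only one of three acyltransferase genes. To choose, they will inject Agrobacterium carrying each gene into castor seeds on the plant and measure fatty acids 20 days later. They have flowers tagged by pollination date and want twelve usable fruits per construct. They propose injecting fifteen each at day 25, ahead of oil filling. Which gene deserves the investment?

A ranking from that schedule would reflect which seeds happened to live, if any did. Seeds injected at 20 to 30 days nearly all abort within the next 20, even though many look fine at first.

So move the injection to about day 40, when oil synthesis is fastest. Wait until day 50 and you gain survivors but have little synthesis left to influence. These ages rest on limited evidence, so open spare fruits and look for well-defined endosperm that is filling with oil and not yet drying.

Use a dilute suspension, at optical density 0.2, and give each seed a second hole to release pressure. You will still lose half or slightly more. Now divide the fruits you need by survival times the fraction expressing. If we assume 0.4 and 0.75, twelve usable fruits means forty injected for each gene, and forty for the empty vector.

At harvest, confirm expression and rank the genes against controls injected at the same age. Check abortion rates before naming a winner, because unequal survival can distort the order.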